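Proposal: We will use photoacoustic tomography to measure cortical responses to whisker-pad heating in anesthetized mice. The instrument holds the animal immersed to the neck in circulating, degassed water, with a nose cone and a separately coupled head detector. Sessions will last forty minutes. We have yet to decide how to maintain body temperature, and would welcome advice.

Review: Bubbles are the standard concern with acoustic imaging, but degassing takes care of them. With a thermal stimulus, I also ask whether keeping the animal warm will itself be a stimulus. It can be when a small contact must replace heat lost over a much larger surface. A heated cradle floor can thus bring a mouse's belly to 44–47 °C at a normal rectal temperature.

Your instrument has no such small contact. Circulating water touches nearly the whole body, transfers heat readily, and leaves only the head exposed, so it needs to be no more than about core temperature. Use the ordinary method: set the bath to 36–37 °C, and adjust it to hold the rectal reading at target.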